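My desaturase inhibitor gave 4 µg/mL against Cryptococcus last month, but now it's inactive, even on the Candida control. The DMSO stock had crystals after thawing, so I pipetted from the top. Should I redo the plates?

Yes, but make a fresh stock first. Most likely the compound came out of solution and you pipetted depleted liquid from above it, which would explain losing activity against both organisms. DMSO absorbs water each time it is opened, so precipitation becomes more likely with repeated thawing.

Dissolve fresh powder in anhydrous DMSO, at a lower concentration if you can. A 3.2 mg/mL stock is enough for a top concentration of 32 µg/mL at 1% DMSO. Do the twofold dilutions in DMSO before adding medium, and check the top wells for precipitate. If powder is scarce, warm the old tube to 37°C for ten minutes, then vortex and sonicate until clear. Its concentration will be approximate, since you have removed some liquid.

Run one small comparison before repeating everything. Test the fresh and redissolved stocks against both organisms, with fluconazole, solvent and sterile controls. Use last month's conditions, reading Candida at 24 hours and Cryptococcus at 72 hours if you follow CLSI. An MIC of 2 to 8 µg/mL counts as reproducing your result.

If both stocks work, precipitation was the problem. If only the fresh one works, the old stock has degraded or never fully dissolved, so discard it. If neither works but fluconazole does, check for a change in medium, because fatty acids from serum or Tween 80 can bypass fatty acid desaturase inhibition. Repeat in plain RPMI with MOPS, and if that fails, have the powder checked by LC-MS or try another batch. If fluconazole is also off, recheck the inoculum and start from fresh cultures.

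Record the failed plates as invalid, along with any others made from that thaw. Store the new stock in tightly capped single-use aliquots, and let each reach room temperature before opening it.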